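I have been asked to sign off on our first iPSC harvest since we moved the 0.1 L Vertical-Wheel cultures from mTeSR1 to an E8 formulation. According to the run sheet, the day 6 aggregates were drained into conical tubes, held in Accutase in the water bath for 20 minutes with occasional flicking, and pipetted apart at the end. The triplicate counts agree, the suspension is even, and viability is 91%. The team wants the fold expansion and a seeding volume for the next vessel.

I will use the counts as they stand. Fold expansion is viable cells harvested divided by viable cells seeded, and seeding volume is cells needed divided by viable cells per mL. A new medium would worry me if the aggregates had been stirred in enzyme, because shear may then destroy many cells while the survivors still read as healthy. These were digested in stationary tubes, which is already the gentle treatment I would check a stirred harvest against. There is no stirred digestion to investigate, so we can reseed as usual.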